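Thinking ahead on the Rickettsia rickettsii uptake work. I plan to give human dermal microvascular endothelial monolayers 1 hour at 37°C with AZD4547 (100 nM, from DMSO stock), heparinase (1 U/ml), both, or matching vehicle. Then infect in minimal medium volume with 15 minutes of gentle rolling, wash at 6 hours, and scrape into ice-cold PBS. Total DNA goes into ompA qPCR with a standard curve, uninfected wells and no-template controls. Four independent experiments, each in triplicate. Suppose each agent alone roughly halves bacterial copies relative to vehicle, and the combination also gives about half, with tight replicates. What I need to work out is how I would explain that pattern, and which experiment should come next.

Two independent effects that each halve uptake should leave about a quarter of the vehicle signal when combined. A combination that stays at half suggests a shared route. If that conclusion proved wrong despite clean controls, the fault would probably lie in what was scraped from the well, which neither the standard curve nor the blanks can assess.

One possibility is host cell damage, since fewer cells would yield fewer bacterial copies. However, each treatment would have to remove or disable about half the monolayer, with no further loss in combination. Brief exposure to 100 nM AZD4547 is well below generally cytotoxic levels, and heparinase trims surface sugars without ordinarily detaching endothelium. Toxicity is therefore unlikely, and a host gene qPCR on the same DNA would readily expose cell loss.

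The other possibility is that washing leaves surface-bound bacteria, whose DNA creates a floor that hides additivity. This would require roughly half the vehicle signal to be extracellular and unaffected by either treatment. Rickettsiae enter quickly after attachment, so by six hours most viable cell-associated organisms should be inside. Some external signal is likely, but a floor that large is less plausible. Replication contributes little over this interval.

The likeliest explanation is that heparan sulfate and FGFR kinase activity act in the same uptake pathway, with heparan sulfate supporting attachment or receptor engagement and FGFR signalling promoting entry. That route accounts for about half the measured uptake, and the remainder probably uses other receptors. Because AZD4547 inhibits FGFR1, FGFR2 and FGFR3, the next experiment should be receptor-specific knockdown, starting with FGFR1, with and without heparinase, read by differential staining of external and internal bacteria at an early time point. Knockdown of the responsible receptor should roughly halve entry, with little further reduction from either agent.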